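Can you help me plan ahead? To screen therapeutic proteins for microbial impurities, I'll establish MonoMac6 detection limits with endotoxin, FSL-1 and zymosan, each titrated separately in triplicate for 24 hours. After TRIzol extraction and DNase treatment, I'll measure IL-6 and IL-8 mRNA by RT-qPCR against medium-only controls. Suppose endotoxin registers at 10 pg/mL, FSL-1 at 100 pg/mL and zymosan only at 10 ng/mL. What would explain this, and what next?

The ranking follows from how these materials are sensed. Endotoxin is delivered very efficiently through LPS-binding protein and CD14 to TLR4/MD-2. FSL-1 is a potent, small lipopeptide acting through TLR2/6. Zymosan is a particulate yeast wall preparation sensed through TLR2 and Dectin-1, and much of its mass never contacts a receptor, so far more is needed by weight.

Impurities present together could compete for adaptors such as MyD88, or synergise. Neither can affect these titrations, since each ligand is tested separately. In later samples, competition would need near-saturated signalling, which is unlikely at threshold concentrations, while synergy would make contamination easier to detect.

Trace endotoxin in the zymosan is another possibility, since 0.1% by mass would supply 10 pg/mL. That is unlikely for a preparation certified low in endotoxin, and a TLR4 inhibitor would check it.

The results are best explained by ordinary differences in ligand potency and receptor use, and stand as detection limits in medium for these preparations. The next step is to spike each ligand around its limit into each therapeutic protein, alongside unspiked product and medium-only spikes, to establish recovery and product-specific limits.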